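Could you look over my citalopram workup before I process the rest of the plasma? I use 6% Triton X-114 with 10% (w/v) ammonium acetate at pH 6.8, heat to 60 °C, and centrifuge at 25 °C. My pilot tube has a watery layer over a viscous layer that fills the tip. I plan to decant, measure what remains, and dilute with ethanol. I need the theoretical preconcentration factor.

Go ahead and decant. Pouring falls short when the surfactant is caught between two aqueous layers, as can happen at 20–30% ammonium acetate, and the lower one then needs a microsyringe. You are using 10%, and your viscous phase reaches the tube tip, so there is no lower aqueous layer to remove.

Pour off the watery layer and measure the surfactant volume before adding ethanol. Divide the sample volume by that figure, stating whether you mean plasma or total mixture. Account for the ethanol when calculating the concentration you inject.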